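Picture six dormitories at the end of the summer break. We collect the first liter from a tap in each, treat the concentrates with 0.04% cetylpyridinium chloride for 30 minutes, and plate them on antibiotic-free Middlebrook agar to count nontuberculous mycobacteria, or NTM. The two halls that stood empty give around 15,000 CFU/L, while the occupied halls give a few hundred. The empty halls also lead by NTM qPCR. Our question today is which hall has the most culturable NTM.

Trust those big counts least. The treatment only thins out competitors, so in stagnant, bacteria-rich water, fewer than a tenth of colonies may be NTM, against three quarters or more at cleaner taps. Agreement with qPCR cannot identify colonies, because stagnation can raise both groups. Your better warning is a heterotrophic plate count in the thousands per milliliter, though that is only a rough guide. Randomly pick at least 10% of each sample's colonies, identify them by MALDI-TOF, and multiply that sample's count by its own NTM fraction. Then rank the halls.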